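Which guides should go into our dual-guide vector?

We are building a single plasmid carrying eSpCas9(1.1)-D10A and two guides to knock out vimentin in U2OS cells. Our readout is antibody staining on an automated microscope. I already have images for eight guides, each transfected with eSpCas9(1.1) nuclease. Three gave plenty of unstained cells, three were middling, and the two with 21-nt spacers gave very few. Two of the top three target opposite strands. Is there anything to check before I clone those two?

Best answer: Put all eight back on the list and compare them as pairs with your nickase. Your images report double-strand cutting, which needs both the HNH and RuvC domains. D10A uses only HNH, and a strong partner may also compensate for a weak one. The explanation is unsettled, but a poor nuclease guide, even a 21-nt one, can belong to the best pair.

Clone every opposite-strand, PAM-out combination within about 100 bp, giving each guide several partners if possible. Run three independent transfections with equal total DNA, including non-targeting and single-guide nickase controls. Image a transfection marker around day 3 and vimentin around day 10. For each well, subtract the non-targeting unstained fraction from its unstained fraction, then divide by the transfected fraction.

Discard a guide only if all its pairs clearly lose, allowing for replicate scatter. Repeat the leaders, sequence across both nicks, and settle ties by predicted off-targets.

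This behavior is documented at only a few targets, so let your own pairs decide, particularly if an added 5′ G mismatches the genome.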